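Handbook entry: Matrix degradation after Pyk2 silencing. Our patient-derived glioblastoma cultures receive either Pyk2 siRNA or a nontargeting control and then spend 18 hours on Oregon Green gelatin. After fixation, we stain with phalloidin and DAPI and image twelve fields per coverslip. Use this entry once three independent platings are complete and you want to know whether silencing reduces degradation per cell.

Dark areas arise when cells digest gelatin or drag it off the glass. Pyk2-depleted cells can tear a coating that controls leave in place, so thresholding everything dark can conceal or reverse an inhibition.

1. View raw gelatin beside phalloidin in every group, because controls may give no warning.
2. Classify gaps blind to avoid favoring either group. Sharp edges adjoining bright, bunched gelatin suggest tearing, while unrimmed spots near actin puncta suggest digestion.
3. Exclude tears and folds from both background estimation and the degradation mask. Outline them, since merged digestion spots defeat size filters.
4. Apply one threshold, set on intact gelatin and clear digestion. Divide degraded area by nuclei from the same retained regions.
5. Report the percentage of cells with puncta over degradation, which can behave differently from area.
6. Record torn area and the fraction of cells excluded. Compare platings with and without exclusion, because it may remove the most affected cells. Mark inseparable conditions unquantifiable.

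These visual criteria are unvalidated. Check them with GM6001, which should suppress digestion but leave tears.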